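When can a tagged molecule speak for an untagged one? Consider deleting a domain to learn whether a protein needs it to bind DNA. A tag that spares the whole protein can impair the shortened one, probably by covering a backup binding surface. The missing domain then takes the blame.

Similarly, a gene interrupted by an early stop can still yield an apparently active peptide of twenty residues. A small detection tag can inactivate that remnant, so the mutation seems to destroy all function. Each error comes from attributing the behaviour of a modified molecule to the original.

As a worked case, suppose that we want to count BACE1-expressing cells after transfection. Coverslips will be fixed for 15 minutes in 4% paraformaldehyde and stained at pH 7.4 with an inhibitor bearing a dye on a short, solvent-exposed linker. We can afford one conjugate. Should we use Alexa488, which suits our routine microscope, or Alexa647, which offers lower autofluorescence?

Either choice roughly doubles the size of the molecule that must bind, and that much added bulk and charge can reshape its contacts. The inhibitor corresponds to the short peptide and the dye to its tag. If the dye spoils binding, expressing cells will be scored as negative and the transfection blamed. Unlike a protein tag, however, the dye cannot be left off, so we must find one that the target accepts.

That takes empirical knowledge. On one BACE1 inhibitor, the rhodamine Alexa488 improves potency about tenfold, while the cyanine Alexa647 worsens it more than tenfold, despite the exposed linker. The Alexa647 probe stains live overexpressing cells but fails after this fixation.

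Binding therefore comes before background, and Alexa488 is the starting choice. Assay its conjugate beside the parent inhibitor, including probe-only wells. Stain with 100 to 300 nM for 15 minutes at room temperature, and count cells only after confirming that preincubation with 2 µM unlabelled inhibitor abolishes the signal.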